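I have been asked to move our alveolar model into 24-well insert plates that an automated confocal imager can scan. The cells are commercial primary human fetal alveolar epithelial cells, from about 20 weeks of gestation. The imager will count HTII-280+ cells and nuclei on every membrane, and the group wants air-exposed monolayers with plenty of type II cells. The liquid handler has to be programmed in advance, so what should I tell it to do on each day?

The instruction that matters most is when to empty the upper wells. Tying it to confluence, around day 3, would be convenient, but these cells build their HTII-280+ population after the sheet closes, and they build a larger one under medium than in air. An early aspiration would probably leave the imager fewer to count. A new plate format gives me no reason to shorten the wait.

I will coat the membranes with growth factor-reduced Matrigel and seed 50,000–60,000 cells/cm². Every feed will be alveolar epithelial cell medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide, since submerged cells turn spindle-shaped in about five days without these additions.

Both chambers need to stay filled for 7–14 days, by which point roughly one cell in ten carries the marker. Numbers crest near day 14 and then fall, so I cannot let the program overrun. The population survives a lift on that day and is still present through 7–14 days in air.

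I will program apical aspiration for day 14, basal feeding afterward, and fixation for day 21.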